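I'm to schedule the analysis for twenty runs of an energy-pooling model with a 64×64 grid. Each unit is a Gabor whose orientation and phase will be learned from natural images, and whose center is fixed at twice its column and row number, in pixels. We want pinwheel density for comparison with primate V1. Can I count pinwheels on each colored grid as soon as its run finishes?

I'd be letting a model's own layout speak for the visual field. That goes wrong when widely separated units can drift onto the same stimulus location. Topographic ICA permits this, which is why its handsome grid domains can vanish when plotted by receptive-field center.

Can these units drift? Their centers are fixed by row and column, so one grid step always means two pixels in the same direction. Retinotopy is exact across the whole sheet. The visual-space map would be the grid map enlarged, with every domain and pinwheel intact.

So I'll process the grids as they arrive. For each, I'll locate the pinwheels, estimate domain spacing, and express density per squared spacing. Once all twenty are in, I'll compare their mean and spread with the primate value.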